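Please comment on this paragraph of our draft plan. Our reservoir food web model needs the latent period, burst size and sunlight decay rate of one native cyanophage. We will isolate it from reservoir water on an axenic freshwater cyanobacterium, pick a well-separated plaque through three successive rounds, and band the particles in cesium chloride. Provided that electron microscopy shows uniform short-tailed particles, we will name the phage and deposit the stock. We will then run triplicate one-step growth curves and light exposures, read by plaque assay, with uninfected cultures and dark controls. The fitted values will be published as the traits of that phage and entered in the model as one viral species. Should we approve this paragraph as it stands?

The paragraph depends on the stock being one virus and on plaque counts meaning what the model needs, so I would test both assumptions.

An unrelated phage carried over from the reservoir is unlikely to survive three well-separated plaque picks. However, the host is supplied afresh at every round, and being axenic does not make it free of prophages. An induced prophage, or a satellite travelling with the phage, could persist. Cesium chloride sorts by density and microscopy by shape, so neither excludes different genomes in similar shells. This is a modest risk, but it matters when you are naming and depositing a species.

Cesium chloride can also damage particles, although ordinary buffer exchange and titration deal with most of that, and the dark controls reveal continuing instability. I would not change the purification.

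The plaque assay has a less obvious effect. Your lawn is photosynthetic, so the plates must be incubated in light. Cyanobacteria commonly have photolyase, which uses blue and near-ultraviolet light to repair ultraviolet lesions, including those in incoming phage DNA. The assay can therefore revive some of the particles whose inactivation you are measuring. Dark controls cannot show this, because they have no sunlight damage to repair, and triplicates would reproduce it faithfully. I do not know how much repair your host performs, but it could lower the fitted decay rate substantially.

That repaired rate is not necessarily wrong for a reservoir, where hosts also receive daylight. It is, however, a property of the phage, host and plate lighting together. It could overstate survival for infections beginning at night or at depth, and a model with its own repair term would count repair twice.

I would approve after two amendments. Sequence the banded stock before naming it, confirming that one viral genome accounts for it. Then plate each sunlight sample under both white light and red light that supports the lawn but not photolyase, each against its own unexposed titre, and report both rates. I expect the stock to prove pure, and think the lighting is likelier to change your model.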